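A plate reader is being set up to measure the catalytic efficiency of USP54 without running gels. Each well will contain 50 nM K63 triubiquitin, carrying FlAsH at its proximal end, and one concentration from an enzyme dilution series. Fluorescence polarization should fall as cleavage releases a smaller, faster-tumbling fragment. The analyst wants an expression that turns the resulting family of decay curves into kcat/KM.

A quick fit would understate USP54's efficiency, because FlAsH impairs the enzyme whichever instrument watches it.

With substrate well below KM and enzyme below saturation, d[S]/dt = −(kcat/KM)[E][S]. Polarization approximately tracks the intact fraction, so

P(t) = P∞ + (P₀ − P∞)exp(−k_obs·t), where k_obs = (kcat/KM)[E].

The slope of k_obs against [E] thus measures efficiency in the presence of the label. An impaired enzyme can still give smooth curves and a straight line, and no known factor recovers the true slope.

The remedy must therefore come before the fit. Put one cysteine in a C-terminal tail on the proximal ubiquitin, couple TAMRA–maleimide to it, and remove excess dye. Since polarization cannot see unlabeled chains, validate on a Coomassie gel. Choose the enzyme concentration with unlabeled trimer, then check that TAMRA trimer is consumed equally fast under the same conditions.

Now record 50 nM TAMRA substrate with roughly 0.06–4 µM USP54. Fit each trace for k_obs, and estimate kcat/KM from only the linear part of the plot against enzyme concentration.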